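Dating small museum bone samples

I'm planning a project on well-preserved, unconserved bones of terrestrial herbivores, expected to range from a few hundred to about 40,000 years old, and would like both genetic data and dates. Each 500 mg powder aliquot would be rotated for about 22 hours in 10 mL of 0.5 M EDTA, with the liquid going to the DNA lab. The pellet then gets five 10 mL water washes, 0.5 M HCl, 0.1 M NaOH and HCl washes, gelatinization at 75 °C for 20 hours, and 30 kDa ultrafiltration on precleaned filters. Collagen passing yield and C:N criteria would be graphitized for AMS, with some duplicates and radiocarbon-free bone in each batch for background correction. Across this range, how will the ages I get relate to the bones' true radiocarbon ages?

EDTA dissolves bone mineral and releases DNA while leaving collagen largely insoluble. It contains carbon, usually fossil-derived, so could a residue age your samples? It would take roughly 1% of the final carbon to add 80 years. Five water washes dilute this small, soluble molecule by very roughly a millionfold, and the acid, alkali and ultrafiltration steps remove more. Absorbed atmospheric carbon dioxide is driven off by acid, and your radiocarbon-free bone corrects for the traces of modern carbon that matter in the oldest samples.

Your dates should therefore match the true radiocarbon ages within measurement error throughout, with uncertainties widening from a few decades for young bones to roughly 500–1,000 years near 40,000.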